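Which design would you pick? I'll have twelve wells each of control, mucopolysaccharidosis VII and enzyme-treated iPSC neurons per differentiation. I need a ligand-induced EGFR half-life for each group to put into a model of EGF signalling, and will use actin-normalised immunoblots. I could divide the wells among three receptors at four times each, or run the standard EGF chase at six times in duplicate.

Best answer: Relying on one cargo is risky whenever it is meant to represent others that travel differently, because their problems won't appear in its behaviour. These neurons are a case in point. They can clear EGFR normally while retaining the coxsackievirus and adenovirus receptor (CAR), an enzyme-correctable defect that is perhaps tied to CAR's lipid-raft uptake.

Your cells may well have that defect. But the number your model needs is the half-life of EGFR itself, which you will measure directly in each group. Whatever happens to CAR, that number stands, and wells spent on other receptors would only weaken your fit.

Take the standard chase. Bind EGF at 200 ng/mL for 15 minutes at 4°C, switch to ligand-free medium at 37°C, and spread your six duplicate harvests from baseline to 24 hours, with most of them early.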